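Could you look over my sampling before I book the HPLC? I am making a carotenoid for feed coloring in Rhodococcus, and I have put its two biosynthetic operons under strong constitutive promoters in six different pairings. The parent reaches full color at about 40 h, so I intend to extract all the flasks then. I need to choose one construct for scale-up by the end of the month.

Book enough time for full production curves, because 40 h is only known to suit the parent. In Streptomyces, strong ermEp1 derivatives can make product appear about half a day later and keep accumulating for days. That rests on little evidence and may not carry over to Rhodococcus, but it means you cannot read a schedule off the word "constitutive."

Grow all seven strains in triplicate. Take samples every 12 h through at least 96 h, add a few between 12 and 30 h, and keep going wherever pigment is still rising. Measure dry biomass and the individual carotenoids. Bracket each onset between the last blank extract and the first positive one, and compare strains at their own maxima.

Alongside this, put each native and replacement promoter in front of a reporter in your host and medium. Subtract the promoterless signal and divide by dry biomass to see both when and how strongly it works, then check the operons' RNA.

Include single swaps, and choose on pigment yield. An unequal pair may beat your two strongest promoters.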